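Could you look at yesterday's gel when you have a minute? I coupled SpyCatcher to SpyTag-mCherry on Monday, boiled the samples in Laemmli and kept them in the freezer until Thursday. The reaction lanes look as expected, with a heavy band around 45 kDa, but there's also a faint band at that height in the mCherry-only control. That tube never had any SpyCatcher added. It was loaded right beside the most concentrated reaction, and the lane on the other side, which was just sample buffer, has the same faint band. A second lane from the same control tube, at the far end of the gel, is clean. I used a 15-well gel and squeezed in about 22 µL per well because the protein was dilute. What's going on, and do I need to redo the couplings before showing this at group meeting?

That's almost certainly spillover from the concentrated reaction, and you don't need to redo the couplings. The buffer-only lane has the same band, while the same control is clean at the far end, so the stray material got in during loading. A volume of 22 µL is at or beyond the capacity of many 15-well mini gels.

You can show it as it is, pointing out the blank and the clean control. For a tidier slide, rerun the frozen samples at 10 to 12 µL per well, or use a 10-well gel if you need the full volume. Load slowly with gel-loading tips and leave a lane between the controls and reactions. A more concentrated sample buffer will help you fit in more dilute protein next time.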